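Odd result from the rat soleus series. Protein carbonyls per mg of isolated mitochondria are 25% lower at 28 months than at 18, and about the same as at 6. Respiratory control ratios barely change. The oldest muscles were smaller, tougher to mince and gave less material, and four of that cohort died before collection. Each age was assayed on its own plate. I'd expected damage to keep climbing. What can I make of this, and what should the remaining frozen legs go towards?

You can't yet say that damage falls, because age is completely confounded with plate, and carbonyl assays can easily shift by 25% between runs. That is my first suspect. If any mitochondrial samples remain, rerun them with all ages mixed on one plate, in duplicate or triplicate, with fresh protein measurements. If you need several plates, balance the ages across them and put a pooled reference on each.

If the dip persists, the next suspect is the isolation. Old, fibrous soleus releases its mitochondria poorly, and fragile, damaged ones may be lost along the way. Low yield with preserved respiratory control is what you'd expect from recovering the healthiest fraction. Contaminating protein could also dilute the signal per mg, which citrate synthase activity per mg of prep would help reveal.

I'd put the frozen legs towards whole-muscle measurements, since freezing ruptures mitochondria and another isolation would only add bias. Keep a mid-belly piece of each soleus for sections, and powder the rest under liquid nitrogen so that every assay samples the same material. Solubilise each portion in an assay-compatible detergent before any clearing spin, so that damaged mitochondria aren't discarded with the debris. Measure carbonyls first, removing nucleic acids with streptomycin if you use the colorimetric assay, then citrate synthase and a respiratory complex blot for mitochondrial content. Comparing total citrate synthase in the isolates with that in the muscle estimates recovery at each age, though it can miss the loss of damaged mitochondria that retain little activity. Whole-muscle carbonyls largely reflect contractile proteins, so use the sections for COX/SDH staining to look for mitochondrial defects, plus Sirius red for fibrosis, if they froze well enough. Practise on a neighbouring muscle, as soleus is scarce.

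Rising tissue damage with falling recovery would point to selection during isolation. If recovery is similar and the tissue shows the same dip, it may be real in these animals. The four deaths could have removed the worst affected rats, which no assay can correct, so report them and describe the result as applying to survivors at 28 months.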